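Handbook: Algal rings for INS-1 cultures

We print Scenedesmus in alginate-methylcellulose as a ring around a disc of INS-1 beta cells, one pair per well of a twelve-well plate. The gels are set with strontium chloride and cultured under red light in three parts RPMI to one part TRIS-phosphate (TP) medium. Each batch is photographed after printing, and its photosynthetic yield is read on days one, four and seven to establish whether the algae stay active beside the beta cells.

1. Submerge each construct in nitrate-based TP for five minutes immediately after removing the strontium bath. Algae moved straight into the RPMI blend can die over several days, despite looking normal at first.
2. Time the full five minutes, because a quick rinse helps little. Do not substitute buffer, which is untested, since nobody knows why the soak works.
3. Only then replace the TP with co-culture medium. Expect yields to approach those of algae kept in TP within four to seven days, and include such a control to confirm this.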